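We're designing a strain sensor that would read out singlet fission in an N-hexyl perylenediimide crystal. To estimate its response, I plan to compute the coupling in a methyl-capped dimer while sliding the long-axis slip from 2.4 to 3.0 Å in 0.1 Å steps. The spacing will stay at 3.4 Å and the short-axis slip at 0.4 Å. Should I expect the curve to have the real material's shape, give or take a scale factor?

A constant factor requires the omitted parts to matter equally all along the scan. When one molecule slides across another, though, its appendages travel too. A group with no influence on its own chromophore can move into contact with the neighbour, so the cost of leaving it out changes with position.

Your scan enters the range, starting around 2.7 Å, where chain hydrogens tend to sit over the other molecule's π carbons. Methyl doesn't extend far enough to represent them. I'd expect a plausible curve whose slope may be wrong, and the slope is your sensor's response. I can't tell you whether it would be too steep or too shallow, because chains strengthen the coupling in some of these packings and weaken it in others.

The effect can reach about twofold at a given geometry, probably owing to those contacts, and excitation energies give no warning of it. Build the scan with ethyl at the least, oriented like the crystal's hexyl, and keep more carbons if inspection shows them approaching the core. Before running every step, compare that cap with full hexyl at a low level of theory, at both ends and the midpoint. Lengthen it wherever the couplings disagree, use the longest cap required throughout, and trust only changes along the curve that are clearly larger than the mismatch left over.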